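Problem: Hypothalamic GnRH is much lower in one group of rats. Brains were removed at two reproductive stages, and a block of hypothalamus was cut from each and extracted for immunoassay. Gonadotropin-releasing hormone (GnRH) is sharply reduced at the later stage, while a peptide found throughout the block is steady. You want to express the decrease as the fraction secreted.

Check first that every block includes the median eminence. GnRH terminals are packed into this small structure, which can tear away with the pituitary stalk. Losing it barely affects a widespread peptide, so more tearing in one group resembles selective secretion. Such errors can be large: in crab pericardial organs, losing the regions rich in ecdysis-triggering hormone can imitate roughly 95% depletion.

To fix the comparison, double-label tissue for both peptides and keep the reference only if their locations match. Inspect new blocks before extraction, reject incomplete ones on anatomy alone, and tally rejections by stage. Within one stage, compare whole blocks with blocks whose median eminence you have removed. If removal reproduces your decrease, the uninspected samples cannot demonstrate depletion.

Then compare intact blocks from just before and after the event, staining extras for emptied terminals. Secretion needs direct confirmation, which for GnRH means sampling close to its release site.

If only uninspected extracts remain, list the amounts per block without a secreted fraction, and explain that unequal tissue loss could account for them.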